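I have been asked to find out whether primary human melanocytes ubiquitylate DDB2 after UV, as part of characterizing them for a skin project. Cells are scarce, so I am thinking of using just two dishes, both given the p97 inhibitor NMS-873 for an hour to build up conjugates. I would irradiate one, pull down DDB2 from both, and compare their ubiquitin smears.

A quick verdict of "no response" could blame the melanocytes for something the drug did. Giving NMS-873 beforehand suppresses this modification in cultured human cells, though not every lab gets the same result. I should therefore find cells for two more dishes and include vehicle with and without UV. I'll express each smear relative to the DDB2 pulled down, setting unirradiated vehicle to one. If induction is at least as strong with the drug, it can stay. If induction is weaker, I'll characterize the melanocytes without pretreatment.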